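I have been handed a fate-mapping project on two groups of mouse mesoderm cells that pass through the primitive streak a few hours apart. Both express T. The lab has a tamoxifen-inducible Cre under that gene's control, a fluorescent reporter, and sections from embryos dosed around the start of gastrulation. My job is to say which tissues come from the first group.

A cell becomes fluorescent when enough Cre coincides with active drug. Tamoxifen works for a day or more, and T starts weak, so these sections could show about threefold better coverage of the second group. Treating a day ahead of T would merely leave me few marked cells. I need progressively later doses, scoring labelled area over total area for each tissue within each embryo. Whichever tissue goes dark first came from the earlier group. Alternatively, I can mark that group with a driver its successors lack.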